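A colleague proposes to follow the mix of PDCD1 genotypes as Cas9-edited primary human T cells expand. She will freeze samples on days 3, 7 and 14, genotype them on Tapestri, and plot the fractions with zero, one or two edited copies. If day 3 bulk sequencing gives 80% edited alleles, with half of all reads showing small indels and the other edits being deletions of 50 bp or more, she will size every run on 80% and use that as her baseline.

The plan needs a pilot before the runs are booked. At a PDCD1 site that produces many long deletions in primary human T cells, Tapestri reports less editing than bulk sequencing by up to around 25 percentage points, and deletions over about 40 bp are less frequent in its data. If her guide and amplicon behave this way, she will get fewer edited calls than planned. The step from a bulk baseline to a Tapestri time point could also look like edited cells being outgrown, and missed alleles could shift cells between her three classes.

Why would the assays disagree? Shortened PCR products may be recovered poorly in the single-cell workflow. It is also possible that the caller misses long deletions, or that bulk PCR overcounts them. The gap doesn't settle which assay is right, and sizing the runs doesn't require an answer, because her yield depends on what Tapestri calls.

I recommend these changes.

1. Cost the series for now at 50%, the small-indel share of all bulk reads. This uncalibrated value supposes that no long deletion is counted and may overstate the cells required.
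2. Divide one edited pool between bulk and Tapestri sequencing, with replicates.
3. Compare the PDCD1 indel-length histograms, expressing each bin as a fraction of all alleles. A Tapestri shortfall limited to long deletions and outside replicate scatter means the target is affected. Matching histograms would justify her original 80%.
4. If the target is affected and she needs to follow cells carrying long deletions, she should try redesigning the amplicon, then repeat the comparison, as a longer product need not bring agreement. More cells won't close the gap.

With an affected target, she should size all three runs from the pilot's single-cell rate and read the later samples against her day 3 Tapestri sample.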